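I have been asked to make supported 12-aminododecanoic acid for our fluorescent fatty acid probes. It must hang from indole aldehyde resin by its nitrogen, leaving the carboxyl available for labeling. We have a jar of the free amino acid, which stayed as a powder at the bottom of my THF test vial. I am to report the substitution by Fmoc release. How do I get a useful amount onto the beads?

I should load it directly by reductive amination in 3:2 acetic acid/methanol, with a large excess of 3 Å molecular sieves. Acid protonates amines, but this mixture works with excess amino acid and saves me making an ester. My reflex in acid would be trimethyl orthoformate, which would leave me with about a third of the loading.

For 150 mg of resin, I will dissolve 20 equivalents in 7.5 mL of glacial acetic acid, then add that to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol. After 18 hours of shaking at 37 °C, I will decant the suspension off the sieves. Only then do I add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Hydrogen and possible HCN mean a vented tube, a fume hood and cyanide waste.

I must wash out the dust with methanol and dry the resin before Fmoc protection and measurement. Evidence for the threefold gain is thin, so if we switch supports, I will try both dehydrating agents on small portions.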